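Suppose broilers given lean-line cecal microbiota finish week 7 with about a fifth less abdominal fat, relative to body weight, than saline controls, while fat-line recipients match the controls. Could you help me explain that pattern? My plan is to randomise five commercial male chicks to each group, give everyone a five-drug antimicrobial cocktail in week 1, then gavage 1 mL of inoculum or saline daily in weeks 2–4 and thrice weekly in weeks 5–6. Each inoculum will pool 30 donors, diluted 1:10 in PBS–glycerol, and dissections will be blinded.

Let's line up what the three groups experience. Weeks of catching and gavage could alter feeding and fat deposition, but everyone gets the same schedule and antimicrobials. Handling would have to affect lean-line recipients selectively, and we have no reason to expect that.

Next we have glycerol, which saline lacks. At typical concentrations, it supplies roughly a kilocalorie or less per dose against hundreds eaten daily. Fat-line recipients also receive it and match the controls, so we can dismiss that too.

We should be more careful about the size of the effect. If relative fat pad weight varies by roughly 15 to 20% between birds, five per group gives a standard error on the difference of about 10 to 13%. A fifth less is suggestive, and a modest fat-line effect could be hidden.

Our likeliest biological reading is that something transferred in the lean-line inoculum reduces fat deposition, perhaps through fermentation products or bile acids affecting liver lipogenesis. The controls recolonise naturally, and commercial broilers may already acquire a community functionally like the fat line's, leaving that transplant little to add. We can report this as preliminary evidence for these two pools, then use cecal profiles, feed intake and absolute fat and body weights to test the explanation.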